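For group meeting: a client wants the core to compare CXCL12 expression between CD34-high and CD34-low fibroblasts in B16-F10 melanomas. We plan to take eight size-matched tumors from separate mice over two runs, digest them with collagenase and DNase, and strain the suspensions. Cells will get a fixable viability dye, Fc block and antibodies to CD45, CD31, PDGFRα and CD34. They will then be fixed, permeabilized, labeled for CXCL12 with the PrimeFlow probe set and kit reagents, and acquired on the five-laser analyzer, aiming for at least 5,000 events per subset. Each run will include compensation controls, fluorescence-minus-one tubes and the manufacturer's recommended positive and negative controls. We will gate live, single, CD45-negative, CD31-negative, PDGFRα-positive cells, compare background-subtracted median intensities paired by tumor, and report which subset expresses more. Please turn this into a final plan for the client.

We are asking for 5,000 events per subset from a tumor that contains very few fibroblasts. B16-F10 is mostly melanoma cells, and those will take up nearly all the room in each PrimeFlow tube. If fibroblasts are 0.3% of the suspension, the smaller subset is a fifth of them, and we lose half during hybridization and washing, five million cells give us only 1,500 events. Those figures are guesses, but a shortfall seems quite plausible. Acquiring for longer won't help once the tube is empty, and overloading it risks clumping and uneven labeling.

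Could we digest for longer to release more? We might, but extra time at 37°C could alter transcripts and erode surface staining, moving cells between our gates. Depleting CD45 cells would leave the melanoma bulk behind, while PDGFRα selection could favor the brighter fibroblasts. Parallel tubes cost reagent but leave the population as it is.

Probe exhaustion seems unlikely with so few expressing cells, and both subsets share the same reagents in the same tube. Different autofluorescence could mimic a difference in expression, but our fluorescence-minus-one tubes already supply a background for each gate. The positive control should expose failed hybridization or degraded RNA, and pairing by tumor absorbs most of the variation between runs. None of that calls for more controls.

We'll give the client the eight-tumor, two-run plan with one added step. Before fixation, we'll run a small aliquot of each surface-stained suspension, measure the frequency of the rarer subset, and set up enough tubes at the kit's recommended cell load to reach 5,000 events after a 50% loss, pooling them by tumor for acquisition. Where a tumor cannot supply that many, we'll use all of it and give the count. The report will state which subset has more CXCL12 mRNA per cell, with the eight paired differences.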